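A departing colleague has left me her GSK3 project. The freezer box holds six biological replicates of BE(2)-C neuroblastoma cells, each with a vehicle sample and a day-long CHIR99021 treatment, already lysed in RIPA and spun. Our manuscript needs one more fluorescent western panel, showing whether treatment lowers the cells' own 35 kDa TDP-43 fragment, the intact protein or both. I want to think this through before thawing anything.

The intact protein should be easy, but can I see the fragment in control cells? My instinct is to reach for Proteintech 10782-2-AP, since it is polyclonal and its immunogen overlaps the fragment. Neither fact establishes sensitivity at basal levels. It can miss that band, and I could overlook a loss of more than half while looking at steady full-length protein.

That makes Abcam ab57105 my first choice. I'll run a 4–12% gel, wet-transfer to PVDF and leave it in 1:1,000 primary overnight at 4°C. The near-infrared secondary must be anti-mouse.

Not every lab finds the same advantage, so a vehicle-only pilot with both antibodies comes first. I need enough fragment signal to follow it below half of control.

Seeing it will probably mean overexposing the 43 kDa band. I'll check for spill, take each band's value from a scan where it isn't saturated, and subtract nearby background. The panel will show both bands over loading control, plus fragment over full-length, all scaled to vehicle. My legend will specify soluble protein.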